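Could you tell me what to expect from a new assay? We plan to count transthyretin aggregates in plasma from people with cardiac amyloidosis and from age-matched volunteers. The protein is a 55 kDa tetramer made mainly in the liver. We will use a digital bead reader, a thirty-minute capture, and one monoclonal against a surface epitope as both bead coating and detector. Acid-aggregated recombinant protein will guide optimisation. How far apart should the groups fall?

Your forecast hinges on the fact that the healthy protein is already built from identical parts. A sandwich made with a single antibody reports any particle that offers one site to hold and another to label. It has no way of knowing whether those sites came together by proper assembly or by clumping.

A normal transthyretin tetramer caught on your bead may well have epitopes to spare, and your volunteers will have plenty of tetramers. I suspect that both groups will read high and overlap, tempting you to decide that circulating aggregates are unrelated to the disease.

Plasma p53 assays built this way do give high controls, probably because of native dimers and tetramers. There, capturing with DO-1 and detecting with PAb240, which binds a site uncovered by unfolding, distinguishes glioblastoma patients much better. Yet recombinant aggregates give more signal with the poorer pair. Whether the remedy carries over to transthyretin needs testing.

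Keep a capture antibody that binds all conformations, and find a second detector whose epitope is hidden until the protein unfolds. Run it beside your present detector on at least ten patient plasmas and ten identically collected volunteer plasmas. Use the acid-treated material only as a positive control. Adopt the pair that pulls the groups apart with volunteers close to the blank, even at the cost of signal.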